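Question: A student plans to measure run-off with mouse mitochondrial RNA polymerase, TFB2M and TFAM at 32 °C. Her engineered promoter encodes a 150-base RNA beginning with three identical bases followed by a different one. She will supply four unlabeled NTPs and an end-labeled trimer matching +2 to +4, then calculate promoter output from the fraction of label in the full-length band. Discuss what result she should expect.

Model answer: The measurement relies on a very short primer at a repetitive start, with nothing to recommend it except a unique match. Priming also requires the enzyme to accept and extend the oligonucleotide, which pairing rules do not reliably predict. If it does so reluctantly, an active promoter gives little signal, because any chains started without the primer are invisible.

Her trimer ends on the first different base and so appears well secured. However, the equivalent trimer is a poor primer at the human light-strand promoter. She should suspect that her band will be faint and that she will underestimate output. She cannot be certain, as the human behaviour has no known explanation and may not extend to mouse.

The primer of choice for the human enzyme is the 5′-phosphorylated +1 to +3 trimer, even though all its bases are alike. It is the dinucleotide that slips or reaches a dead end. She should therefore test her own +1 to +3 trimer beside the planned one. If suitable, it should give no ladder with just the repeated nucleotide, and efficient single-base addition with just the +4 nucleotide. Since one addition can still lead nowhere, she should finally compare both primers with all four NTPs and adopt whichever gives more 150-base RNA.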